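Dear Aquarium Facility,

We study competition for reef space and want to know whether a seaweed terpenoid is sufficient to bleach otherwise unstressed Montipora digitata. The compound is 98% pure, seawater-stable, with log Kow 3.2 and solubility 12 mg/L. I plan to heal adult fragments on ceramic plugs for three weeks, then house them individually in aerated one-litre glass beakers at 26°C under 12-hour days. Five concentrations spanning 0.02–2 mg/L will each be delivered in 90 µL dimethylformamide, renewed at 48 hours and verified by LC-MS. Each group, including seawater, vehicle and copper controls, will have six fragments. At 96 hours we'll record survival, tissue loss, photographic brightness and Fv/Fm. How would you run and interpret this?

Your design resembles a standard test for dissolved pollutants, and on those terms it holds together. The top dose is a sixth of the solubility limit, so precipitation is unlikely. Your claim goes further than a standard test, however, because the coral must be otherwise unstressed. What else does every treated fragment receive? Dimethylformamide at 90 µL/L is about 85 mg/L, some forty times the highest terpenoid concentration. It falls just within the customary solvent limit, but that general convention does not establish that this coral is unaffected.

Would the vehicle group tell you? It would reveal death, tissue loss, paling or impaired symbiont photosynthesis, but the animal could be irritated or strained without showing any of these. If such stress made bleaching easier, you would see clean controls and a convincing dose response, although no fragment had met the terpenoid alone. That interaction is unproven, but this design cannot exclude it. The solvent also seems unnecessary, since the compound is stable and soluble well above your top dose.

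I would dose without it. Stir excess terpenoid in seawater in glass for 48 hours at 26°C, let it settle, and draw off the particle-free stock. Measure that by LC-MS and dilute to 0.02–2 mg/L, keeping the renewal and the seawater and copper controls. Paling of intact tissue that rises with measured concentration would then support sufficiency. A negative result would apply only to 96 hours of waterborne exposure at those doses.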